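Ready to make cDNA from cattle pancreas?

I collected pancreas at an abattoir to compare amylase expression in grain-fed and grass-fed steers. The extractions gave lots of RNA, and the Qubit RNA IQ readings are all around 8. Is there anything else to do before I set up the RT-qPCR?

Best answer: Yes, run the RNA on a Bioanalyzer, or look for crisp, unsmeared 28S and 18S bands on a denaturing gel. Pancreas is full of RNase, and a reassuring IQ can accompany badly broken RNA that hardly amplifies. Aim for RNA integrity numbers (RIN) of 7 or more, similar between diets, and drop anything under 5.

This caution comes from sparse evidence in newly isolated piglet islets, where you should expect RIN around 2 to 3. Before using IQ alone in cattle, check that it follows RIN and reference Ct from intact through thoroughly degraded RNA.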